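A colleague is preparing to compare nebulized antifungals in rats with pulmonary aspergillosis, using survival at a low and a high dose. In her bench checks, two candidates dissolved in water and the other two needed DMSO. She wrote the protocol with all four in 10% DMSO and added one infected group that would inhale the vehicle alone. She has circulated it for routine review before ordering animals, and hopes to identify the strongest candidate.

The change that matters most is to take the soluble candidates out of DMSO for their main arms. A shared solvent cancels only if it affects every group equally, and a sham measures only what it does without drug. With soluble silver antimicrobials in infected mice, DMSO appears able to remove most or all of the high-dose benefit and reverse the dose response. That evidence is thin, its mechanism is unproven, and it may not extend to antifungals in rats, so the protocol needs its own check.

1. Prepare both soluble candidates in sterile water at every dose.
2. Dissolve the other two in DMSO, then dilute with water to the lowest shared percentage that holds their highest doses in solution.
3. Run an infected sham for each vehicle alongside the treated groups. If the blank vehicles need ions to nebulize, add about 1 mM phosphate buffer.
4. Add bridging arms that receive the soluble candidates in the DMSO vehicle, ideally both candidates at both doses. If rats are limited, keep the high dose, because a low dose can miss the problem.
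5. Calculate benefit by subtracting the matching sham's survival from each treated group's survival. For each dose, subtract benefit in water from benefit in DMSO and give a confidence interval.
6. Compare the shams, then fit a survival model with a dose-by-vehicle term. Neither similar shams nor a nonsignificant term in small groups clears the solvent.

If the bridges show a vehicle difference, rank candidates only within a vehicle and describe the other contrasts as comparisons of formulations. If survival drops as dose rises in DMSO, check cytotoxicity in airway cells and consider a DMSO-free preparation, such as nanoparticles, before discarding that candidate. If the intervals exclude a meaningful interaction, a single vehicle is reasonable for later work.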